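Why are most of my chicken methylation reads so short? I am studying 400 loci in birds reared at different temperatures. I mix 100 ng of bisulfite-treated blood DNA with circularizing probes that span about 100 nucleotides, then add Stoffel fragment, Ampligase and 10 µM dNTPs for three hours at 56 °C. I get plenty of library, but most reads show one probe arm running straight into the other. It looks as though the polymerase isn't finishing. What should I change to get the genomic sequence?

Those are empty circles, and I would try far less dNTP. Go down to 5–50 nM and fill for 16 hours at 50 °C. Kinetics would suggest adding more, but correct products compete with empty and chimeric ones, and higher concentrations can leave you with fewer inserts. The mechanism is unsettled.

You won't exhaust the nucleotides. Multiply genome copies by targets by gap length: roughly 85,000 × 400 × 100 comes to about 6 fmol. Even at 5 nM, a 25 µL reaction has 125 fmol.

This hasn't worked for every lab, so test it on your birds. Run your entire panel in six tubes, combining 5, 50 or 500 nM with 50 or 53 °C, and sequence each. Score anything with under five bases between arms as empty, and watch for unrelated reads and arms from different probes. Of the tubes with high insert fractions, pick the one covering the most loci, regardless of library concentration.

Collapse duplicates if you have molecular identifiers, and validate methylation independently. Without balancing the pool, expect useful depth at only about half your loci.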